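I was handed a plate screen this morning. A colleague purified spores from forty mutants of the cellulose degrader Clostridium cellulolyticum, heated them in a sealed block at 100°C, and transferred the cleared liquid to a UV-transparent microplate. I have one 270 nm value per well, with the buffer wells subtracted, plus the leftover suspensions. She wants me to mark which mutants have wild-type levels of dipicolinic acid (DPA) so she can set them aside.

Each well's value arises from DPA plus whatever protein, nucleotide or other absorber came along with those spores. A plate reader cannot separate them any better than a cuvette instrument can, and buffer wells contain none of that material. A mutant with virtually no DPA could therefore look ordinary, and I would discard the very strain she wants.

What I need is a twin plate that never gets boiled. I'll divide each counted suspension equally, hold the halves at 100°C and 37°C for an hour, spin, and subtract unheated from heated, well by well. A plate-wide average won't do, because the background belongs to each preparation.

Leaked DPA would also raise an unheated well, so I'll check both plates by fluorescence. That takes 10 µl of supernatant in 115 µl of Tris-buffered saline, with and without 800 µM terbium chloride, read after 15 minutes at 270 nm excitation and 545 nm emission. With matching standards and good spike recovery, terbium decides.

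I only know of this background in Clostridium difficile, so it may be absent here. Until I've checked, though, I'm marking nothing as normal.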